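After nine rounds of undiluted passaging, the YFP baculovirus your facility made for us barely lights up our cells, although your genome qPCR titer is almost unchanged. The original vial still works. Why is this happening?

Your stock has most likely been taken over by defective interfering particles. Undiluted passage puts many viruses into each cell, so genomes with large deletions can borrow proteins from intact ones and outcompete them. They still count in qPCR if they retain the amplicon, so the genome titer holds while infectivity and YFP fall.

The other likely contributor is loss of the YFP cassette from otherwise viable virus, which is especially common in bacmid-derived vectors. Since the original vial works, your cells and imaging are fine.

To tell these apart, plaque both stocks on Sf9 cells and check the plaques for fluorescence. Far fewer plaques per genome indicates defective particles, while plenty of dark plaques indicates cassette loss. You may see both. A quicker check for cassette loss is qPCR for YFP relative to a backbone gene such as gp64.

Either way, restart from the original vial. Infect healthy, log-phase cells at an MOI of 0.1 or less, harvest at about three days, and make one large working stock. Keep it dark at 4 degrees, freeze master aliquots at minus 80, and stay within about three passages, dosing by infectious titer. If the original is running low, plaque-purify a bright isolate from it or ask us to regenerate the virus.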